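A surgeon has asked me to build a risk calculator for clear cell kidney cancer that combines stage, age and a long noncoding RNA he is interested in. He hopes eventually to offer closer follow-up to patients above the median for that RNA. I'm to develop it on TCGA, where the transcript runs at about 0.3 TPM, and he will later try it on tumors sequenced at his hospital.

Would the same person still count as high after different processing? For a transcript this faint, correlation between established pipelines can be near 0.4, enough to move about a third of people across the median. That isn't established for faint genes generally, but one fitted coefficient would conceal it if it happened here.

So the calculator waits while I pull STAR and legacy RSEM from Xena, without logging either again. A second portal might just serve me the same numbers. I'll commit to STAR before touching outcomes, pair primary tumors by patient and, where possible, aliquot, and drop anyone unpaired. Next come rank and linear correlations, plus agreement on high versus low, remembering that a coin toss achieves 50%.

For the coefficient, I'll turn each source into z-scores within the paired set and fit two Cox models with the same people, covariates and strata, keeping expression continuous. He should see both per-SD hazard ratios and intervals beside the agreement figures. If they tell different stories, STAR stays primary and the RNA's contribution gets marked processing-sensitive. Even matching estimates reuse the same patients, so his hospital cohort remains necessary.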